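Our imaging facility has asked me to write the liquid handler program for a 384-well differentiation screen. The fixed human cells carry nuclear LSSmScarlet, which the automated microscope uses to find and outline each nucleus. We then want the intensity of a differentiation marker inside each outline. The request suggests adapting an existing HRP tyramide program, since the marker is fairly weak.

The step to look for in that program is the peroxide block, and I need to delete it. Diluting it to 0.3% would not be enough, as 15 minutes at room temperature can still turn LSSmScarlet dark. The software would report empty wells or measure only the brightest nuclei.

I will test a far-red conjugated secondary on a spare plate first. In case the marker is too weak, other wells will get a short tyramide reaction without the block, including some without HRP conjugate to expose endogenous activity. That reaction still supplies roughly 0.0015–0.003% peroxide, a dose whose effect on the reporter is unsettled.

The microscope can revisit fields, so I will scan before and after the complete run with unchanged settings, including buffer-only wells. For each nucleus, I will divide the final background-subtracted intensity by the initial one, and I will check that dim nuclei are still found. If we cannot manage without blocking, I will take the outlines from a scan made before staining and register the marker images to it.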